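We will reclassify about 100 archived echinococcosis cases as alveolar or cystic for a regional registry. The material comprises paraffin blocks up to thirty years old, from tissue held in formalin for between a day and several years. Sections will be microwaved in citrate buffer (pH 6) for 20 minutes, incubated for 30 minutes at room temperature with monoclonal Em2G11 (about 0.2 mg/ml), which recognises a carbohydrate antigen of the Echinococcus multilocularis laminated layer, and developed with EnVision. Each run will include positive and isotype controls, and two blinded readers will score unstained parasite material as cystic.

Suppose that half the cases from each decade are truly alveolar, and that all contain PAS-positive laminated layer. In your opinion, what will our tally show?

Because unstained material is scored as cystic, any loss of antigen would turn alveolar cases into cystic ones. The main question is therefore whether the epitope survives years in formalin and decades in paraffin. Formaldehyde masks epitopes chiefly by modifying and cross-linking protein amino groups. Em2G11 recognises a carbohydrate on the densely glycosylated mucins of the laminated layer, which is a poor target for that chemistry and is not extracted by processing solvents. The antigen is also abundant and durable, persisting even in dead, calcified lesions. With citrate retrieval, ample antibody and polymer detection, nearly all of it would have to become inaccessible for a case to read as negative. Prolonged fixation might weaken some staining, but is unlikely to abolish it.

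A second possibility is that a section contains only necrosis or host tissue and so offers nothing to stain. PAS-positive laminated layer in every case removes that concern, provided that adjacent sections are used.

The opposite error would be staining of cystic lesions. Although Echinococcus granulosus also has a carbohydrate-rich laminated layer, Em2G11 is specific for E. multilocularis, and the isotype controls should expose nonspecific background.

The tally should thus be close to 50 alveolar and 50 cystic, with about the same split in each decade and no appreciable drift towards cystic diagnoses in older or longer-fixed material. Alveolar cases should show clear staining of the laminated layer, often with small positive particles in the surrounding tissue, while cystic laminated layer should remain unstained.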